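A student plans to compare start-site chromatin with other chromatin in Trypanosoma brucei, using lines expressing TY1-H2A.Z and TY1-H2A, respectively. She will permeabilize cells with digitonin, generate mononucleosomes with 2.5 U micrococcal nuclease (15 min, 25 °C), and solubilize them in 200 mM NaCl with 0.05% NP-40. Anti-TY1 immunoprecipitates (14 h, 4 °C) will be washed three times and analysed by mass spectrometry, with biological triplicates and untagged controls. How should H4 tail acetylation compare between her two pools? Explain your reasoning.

I start with what is being compared: the same H4 protein, recovered through the same tag. Peptide detection biases should therefore be largely shared, affecting absolute occupancies more than the direction of the difference.

Could nucleosomes containing both H2A and H2A.Z make the pools overlap? They would have to dominate both pull-downs to erase the contrast. Trypanosome H2A.Z pairs with H2B.V in nucleosomes that largely exclude canonical H2A, and start regions are a small share of the chromatin, so I expect little blurring.

I also wonder about deacetylation over 14 hours, since no inhibitor is listed. That error need not cancel, because the more acetylated pool has more to lose. However, permeabilization, dilution and cold should limit activity, making near-complete erasure unlikely. A deacetylase inhibitor would mainly protect the size of the difference.

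I expect clearly higher H4 tail acetylation in the TY1-H2A.Z pool, especially at K10, with more multiply acetylated tails, because H2A.Z occupies the start regions where HAT2 acetylates H4. The increase need not apply to every lysine, since K4 is already heavily acetylated in bulk chromatin.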